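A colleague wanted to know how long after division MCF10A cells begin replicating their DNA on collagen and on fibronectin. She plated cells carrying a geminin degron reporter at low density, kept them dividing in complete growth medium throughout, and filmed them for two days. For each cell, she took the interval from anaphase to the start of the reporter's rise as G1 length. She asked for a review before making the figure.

Most people would read the start of the rise as S-phase entry, and here that is right. The reading fails in the first cycle after mitogen starvation, when MCF10A cells begin detectable EdU incorporation about an hour after reporter onset and need an offset. Her cells were dividing in complete medium the whole time, and in cycling cells the two events roughly coincide. Adding an hour would only inflate her G1 lengths. She should keep onset time minus anaphase time, detect onset identically on both coatings, and make the figure.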